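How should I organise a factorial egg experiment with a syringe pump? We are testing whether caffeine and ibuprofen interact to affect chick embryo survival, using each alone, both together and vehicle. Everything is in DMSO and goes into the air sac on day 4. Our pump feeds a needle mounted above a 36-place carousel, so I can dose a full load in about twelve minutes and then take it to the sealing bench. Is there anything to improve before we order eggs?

Yes. Bring the wax to the pump and finish each egg individually, so that it is sealed and on its side seconds after dosing.

Your carousel would hold the first egg blunt end up for over twelve minutes. Much shorter waits have been reported to increase mortality, most likely because the embryo floats immediately below the air sac and meets concentrated DMSO. Accurate pumping does nothing about that. If the combination group waited longest, you could even see a false interaction, and randomising alone would only spread the harm around.

1. Incubate the eggs lying down at 37.5°C and 60% humidity.
2. Candle them, outline the air sacs and assign live eggs randomly, interleaving the four treatments. Give each treatment its own primed syringe and line.
3. Calculate each drug's concentration in µg/µl as dose in µg/g × egg mass in g ÷ 20 µl. Put both drugs in one solution for the combination, so all groups receive equal solvent.
4. Finish the labels, and place molten paraffin and a horizontal rack within reach.
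5. Disinfect one egg's blunt end, drill over the air sac and pump 20 µl onto the inner membrane. Check needle depth so that you do not pierce it.
6. **Seal that egg and lay it down immediately.** Record it, switch lines and fetch the next only afterwards.
7. Move the eggs to random incubator positions without ever standing them up again, and turn them every six hours.

Neither the mechanism nor the size of the risk has been confirmed, and the advice may not extend to older embryos, other solvents or yolk injection. Run vehicle and uninjected eggs first, candling over the following days. Expect to lose up to about a tenth by day 18. If vehicle losses are far higher, investigate upright time and torn membranes, then reduce the volume.

Before calling either drug inactive, assay plasma or tissue from a few embryos per treatment.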